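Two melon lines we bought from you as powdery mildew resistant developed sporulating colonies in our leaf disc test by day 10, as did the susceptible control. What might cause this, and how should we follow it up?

The likeliest cause is a mildew race that these lines don't resist. Most melon resistance is race specific, and Podosphaera xanthii has many races. Your culture could also be the other cucurbit mildew, Golovinomyces orontii. In either case, you would need lines matched to your isolate.

The next possibility is that the assay is too severe. Heavy inoculum, ageing discs or cotyledon tissue can allow some sporulation on plants that hold up well as a crop. Sparse, late colonies point this way, whereas growth as fast and dense as on the control suggests a virulent race. A seed mix-up or impure lot is less likely with two lines affected, but suspect it if some plants are consistently clean and others susceptible.

One repeat can separate these. Take discs from young, fully expanded true leaves of about ten mildew-free plants per line, keeping track of each plant. Inoculate lightly with fresh conidia from a single-colony isolate, incubate at about 22 to 24 °C with 12 to 16 hours of light, and grade sporulation at days 7, 10 and 14. Include uninoculated discs, your susceptible control and differentials such as PMR 45, PMR 5, WMR 29, Edisto 47 and PI 414723. Inoculate a few whole plants alongside. Also check fresh conidia in 3 percent potassium hydroxide, since Podosphaera has fibrosin bodies and Golovinomyces doesn't.

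If whole plants resist while discs sporulate, lower the dose or rely on whole-plant tests. If both are infected, compare the race indicated by the differentials with the resistance stated for the lines. Failure against a listed race calls for testing a fresh seed lot with a reference isolate, which a seed testing laboratory can do if you lack one.

Please send us the line names, lot numbers, isolate source and photographs beside the control so that we can check the lots and their stated resistance. Keep the isolate alive and save some unsown seed for comparison.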